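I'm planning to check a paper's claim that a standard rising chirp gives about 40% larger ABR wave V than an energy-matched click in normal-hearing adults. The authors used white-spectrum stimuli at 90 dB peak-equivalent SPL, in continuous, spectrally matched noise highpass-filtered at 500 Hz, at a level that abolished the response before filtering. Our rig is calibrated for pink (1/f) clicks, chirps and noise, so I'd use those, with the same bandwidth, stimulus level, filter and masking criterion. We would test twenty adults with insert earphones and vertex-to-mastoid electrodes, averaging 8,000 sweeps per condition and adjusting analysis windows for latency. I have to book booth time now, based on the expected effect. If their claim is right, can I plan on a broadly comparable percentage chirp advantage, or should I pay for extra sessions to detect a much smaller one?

Your one real change is the spectrum, and ordinarily that would worry me. Pink weighting shifts energy toward the apex, changing which cochlear regions contribute and how much delay the chirp can correct. Here, though, the highpass noise should confine both experiments to roughly the region below 500 Hz. Because your noise matches your stimuli and is set by the same abolition criterion, you should be comparing much the same stretch of cochlea as the authors.

What changes is how hard you drive it. Assuming a bandwidth of 100 Hz to 10 kHz, the band below 500 Hz holds about 4% of a white stimulus's energy and 35% of a pink one's. That is roughly 10 dB more, depending on how the peaks are calibrated.

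At very low drive, both responses sink into the noise, so extra level helps you. At very high drive, the chirp's early low frequencies spread toward the base and excite it prematurely, while cochlear delays shorten, so the advantage shrinks. Could 10 dB push you over? The original stimulus put only a small share of its energy into this band, so you are starting from modest drive. More importantly, the basal fibres that would spoil the synchrony are masked. I see little reason for a collapse.

The tilt within the surviving band could shift the percentage somewhat, but both stimuli share it, and the click still suffers the apical delay spread that the chirp corrects. Late, broad waves could be mismeasured, but you are adjusting the windows. They will also be small, though your stronger low frequencies should, if anything, make them easier to record than the authors' were.

If the claim is right, I am fairly confident you will see a broadly comparable advantage, though not necessarily exactly 40%. Book the twenty adults as planned, without extra sessions.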